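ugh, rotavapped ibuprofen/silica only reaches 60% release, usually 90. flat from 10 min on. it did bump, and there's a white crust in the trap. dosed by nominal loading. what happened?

Most likely the bump carried ibuprofen into the trap, so your powder holds less than the nominal loading. A fast rise to a flat plateau fits normal release of a smaller dose. If it still releases 90% of what it contains, you have about two thirds of the intended loading. That works if solution bumped over while most of the drug was still dissolved, since losing already loaded powder would mainly cost you yield.

To confirm, extract 10–20 mg of well mixed powder in methanol or ethanol with sonication, filter, and assay by HPLC or UV at 264 nm against a standard. Run a good batch alongside if you have one. Recalculate release against the measured content, and if it comes back near 90%, the formulation is fine. Keep the crust too, extract it with ethanol and assay that to see how much of the missing drug it holds. Anything insoluble is silica.

If the trap doesn't account for the shortfall, rinse and assay the flask wall, where drug often dries as a film above the powder. Leftover solvent also dilutes the powder, so dry a sample to constant weight. If the content turns out normal, check the dissolution medium, because ibuprofen's solubility falls steeply with pH and it can acidify a weak buffer. Measure the final pH and repeat in fresh pH 7.2 phosphate. Crystallization is less likely, as it would usually give a slow climb at that pH.

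You can use this batch dosed by assayed content, or top it up with the missing drug in a little ethanol and dry it again. Next time, keep the flask under a third full, start rotation before the vacuum, and lower the pressure gradually with the bath at 30–35 °C. If it bumps, rinse the clean trap back into the flask before continuing. Keep final drying at 40 °C or below, since ibuprofen can sublime under prolonged warm vacuum.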